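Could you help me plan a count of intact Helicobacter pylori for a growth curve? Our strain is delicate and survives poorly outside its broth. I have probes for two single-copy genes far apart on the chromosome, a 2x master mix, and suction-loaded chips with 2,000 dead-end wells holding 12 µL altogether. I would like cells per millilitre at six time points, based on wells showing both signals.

Confine the bacteria before they touch master mix. Any that lyse in a premixed tube spread DNA fragments across wells and drop out of your count, and adding them last merely shortens the risk.

First draw in 2.5 µL of PCR-compatible medium containing about 200 cells. Follow with 8 µL of cell-free reagents containing 5 µL of 2x mix, and immediately seal with oil. Lysis then keeps each cell's genes together.

I don't know how strongly your mix affects this strain, so include a premixed chip for comparison.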